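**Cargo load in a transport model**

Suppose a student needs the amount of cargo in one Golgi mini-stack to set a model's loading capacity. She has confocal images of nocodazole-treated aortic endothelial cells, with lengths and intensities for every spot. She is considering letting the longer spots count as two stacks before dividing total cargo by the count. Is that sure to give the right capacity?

Her only evidence for two stacks is length, which large singles and blur can also produce. So no, it is not sure to work. Nocodazole can leave endothelial mini-stacks paired, and ignoring pairs overstates capacity, but splitting large singles understates it. Findings also differ among laboratories.

She should check her own cells for spots with doubled length and signal, and confirm pairs at higher resolution. Only then is dividing by estimated stacks worth trying, with single-sized spots as a cross-check. Meanwhile, she should report cargo per object, without a fixed correction.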